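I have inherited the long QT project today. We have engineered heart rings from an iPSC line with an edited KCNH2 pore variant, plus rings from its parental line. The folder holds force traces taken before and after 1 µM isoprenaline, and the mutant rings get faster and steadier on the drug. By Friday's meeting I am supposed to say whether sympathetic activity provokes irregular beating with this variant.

A quick "no" would mistake a drug response for a nerve response. KCNH2 variants can make sympathetic neurons hyperactive, and these rings have no neurons. Isoprenaline skips their firing, local release and co-transmitters, so it can steady tissue that nerves would destabilize.

I need to fuse day-40 sympathetic organoids carrying the variant to four-week rings and culture them for six weeks. Alongside all-mutant tissues, I want all-control ones and control muscle with mutant neurons, which isolates the neuronal contribution. I'll cast extras, since roughly a third may not respond.

After a baseline at half-maximal calcium activation, I'll add 100 nM atropine to block cholinergic slowing, then 30 µM nicotine. The response can fade, so I'll compare the standard deviation of interbeat intervals in the first 30 seconds with baseline and across genotypes, checking traces for extra beats. Neuron-free mutant rings get nicotine too. Irregularity that survives propranolol could still be neuronal.

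The evidence covers few variants, so ours needs testing. On Friday I'll say the question remains open and ask for twelve weeks.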